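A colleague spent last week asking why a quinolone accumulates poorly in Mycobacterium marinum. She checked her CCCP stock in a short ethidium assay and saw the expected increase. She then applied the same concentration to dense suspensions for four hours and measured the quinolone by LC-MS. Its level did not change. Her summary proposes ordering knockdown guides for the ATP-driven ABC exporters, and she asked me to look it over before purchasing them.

The order should also cover proton-driven families, including MmpL. Her data establish only that CCCP had no detectable effect on the quinolone. That can happen despite a good ethidium control and genetic evidence for a pump from such a family, although support so far comes from a single drug and transporter. Denser cells and longer incubation might weaken CCCP, so matching the assays is worthwhile. Even a matched null would not justify narrowing the list.

I recommend inducing each knockdown for 18–24 hours, with non-targeting and same-family controls. She should treat half of every culture with 4% paraformaldehyde for an hour, then measure quinolone accumulation, corrected for internal standard, starting medium signal and optical density.

Her conclusion should rest on the depleted-to-undepleted ratio, worked out separately for live and fixed replicates. Losing a pump should raise only the live ratio, whereas damaging the envelope should raise both. Failed fixation or metabolism-dependent uptake or breakdown would undermine that reading.

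She should finish by expressing guide-resistant active and transport-inactive versions comparably, and asking whether only the former lowers quinolone content. Growth rescue is insufficient, because inactive protein can provide some.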